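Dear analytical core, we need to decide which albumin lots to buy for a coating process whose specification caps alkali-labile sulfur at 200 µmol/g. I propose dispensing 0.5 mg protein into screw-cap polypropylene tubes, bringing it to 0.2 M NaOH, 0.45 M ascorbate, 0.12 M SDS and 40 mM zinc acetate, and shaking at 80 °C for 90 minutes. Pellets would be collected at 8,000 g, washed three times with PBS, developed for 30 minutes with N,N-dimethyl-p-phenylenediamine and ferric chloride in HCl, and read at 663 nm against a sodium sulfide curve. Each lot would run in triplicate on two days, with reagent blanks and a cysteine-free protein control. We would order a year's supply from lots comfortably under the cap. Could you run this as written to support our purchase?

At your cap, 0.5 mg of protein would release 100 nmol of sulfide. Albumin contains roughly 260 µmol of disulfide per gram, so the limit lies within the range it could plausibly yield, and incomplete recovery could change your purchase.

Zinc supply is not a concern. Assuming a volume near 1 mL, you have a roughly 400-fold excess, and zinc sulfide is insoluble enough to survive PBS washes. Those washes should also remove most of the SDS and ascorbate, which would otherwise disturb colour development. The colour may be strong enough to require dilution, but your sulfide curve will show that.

Washing cannot undo anything ascorbate does during heating, though. Does it belong in the digest at all? Alkali releases sulfide from protein without a reductant, and zinc is already there to trap it, so ascorbate looks unnecessary. Whether it does harm cannot be worked out from the recipe and has to be judged from experimental results, which are still few.

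The answer depends on the conditions. In the mild version at 37 °C, ascorbate makes little difference to the yield. At 0.45 M in 0.2 M NaOH at 80 °C, exactly your conditions, it sharply lowers the yield from albumin, by an unknown mechanism. Albumin can give roughly 270 µmol/g in hot alkali without it, so suppression could put a failing lot well below your cap of 200 and commit you to a year of unsuitable material. Digesting one lot both ways would show the size of the effect.

I would leave ascorbate out. Heat 0.5 mg protein in 0.2 M NaOH, 0.12 M SDS and 40 mM zinc acetate for your 90 minutes at 80 °C, and base the order only on those values.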